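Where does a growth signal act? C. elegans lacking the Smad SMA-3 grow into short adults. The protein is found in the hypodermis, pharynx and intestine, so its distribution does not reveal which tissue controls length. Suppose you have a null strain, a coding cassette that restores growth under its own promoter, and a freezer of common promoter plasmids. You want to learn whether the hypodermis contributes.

Drive the cassette with the elt-3 promoter first, and expect partial rescue. The collagen promoters rol-6 and dpy-7 can leave a Smad mutant just as short as before, even when they demonstrably work in the hypodermis. One untested explanation is that their activity cycles with the molts, leaving too little Smad when growth requires it.

Next, test combinations. Inject myo-2 and marg-1 versions, which cover pharyngeal muscle and marginal cells, with and without the hypodermal construct. A construct that does nothing alone can add substantial length here, so never exclude a tissue before making this comparison.

Establish several lines per mix from fluorescent larvae. Measure synchronized animals at 20°C, 96 hours after egg laying and again near 120 hours, because faster maturation exaggerates early rescue. For each line, calculate percentage gain as 100 × (transgenic mean / non-transgenic sibling mean − 1), and compare it with native-promoter rescue. A gain shows that a tissue can contribute, without proving it is normally required.

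This promoter ranking is provisional, and laboratories report mixed results. Check it by running the drivers side by side.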